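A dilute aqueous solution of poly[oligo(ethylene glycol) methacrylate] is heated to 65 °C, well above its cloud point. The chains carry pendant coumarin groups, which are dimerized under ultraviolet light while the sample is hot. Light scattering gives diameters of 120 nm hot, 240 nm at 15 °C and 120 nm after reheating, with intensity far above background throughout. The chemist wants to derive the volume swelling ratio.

Rejecting this batch because it was made in water would be a mistake. That worry applies when a separate dithiol and amine may remain outside collapsing acrylate-bearing chains, which calls for co-precipitation from tetrahydrofuran. Here the coumarins are attached to the chains and necessarily travel with them, and survival on cooling confirms crosslinking.

The ordinary derivation therefore holds. Scattering fluctuations give a diffusion coefficient, which the Stokes–Einstein relation converts to diameter d. A sphere's volume is πd³/6, so the hydrodynamic volume ratio is (cold diameter/hot diameter)³ = (240/120)³ = 8.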